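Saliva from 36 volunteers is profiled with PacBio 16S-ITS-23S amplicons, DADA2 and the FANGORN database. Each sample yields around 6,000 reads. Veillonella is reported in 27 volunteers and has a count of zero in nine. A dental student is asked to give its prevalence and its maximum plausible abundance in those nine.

**1. Why is 3/6,000, or 0.05%, an unsafe maximum?**

It allows only for sampling luck. The denominator must also be multiplied by how well the genus is recovered relative to its neighbours, a factor that may be nearly zero. A genus at roughly 10% or above can therefore vanish from the profile.

**2. What do the 27 positives establish?**

They put prevalence at 75% or more. They set no limit for the other nine, whose strains may amplify or be classified differently. For now, the student should write that Veillonella was undetected in those samples and that its abundance there is unknown.

**3. How could the student obtain a defensible limit?**

The nine extracts need another primer set, such as V3–V4, with positive controls and extraction blanks. Counts well above the blanks identify false negatives. Samples that remain negative take the new assay's validated detection limit, relative to total 16S copies. Because reports of dropout conflict, the student should also test whether the complete long-read workflow recovers every strain in an oral mock community.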